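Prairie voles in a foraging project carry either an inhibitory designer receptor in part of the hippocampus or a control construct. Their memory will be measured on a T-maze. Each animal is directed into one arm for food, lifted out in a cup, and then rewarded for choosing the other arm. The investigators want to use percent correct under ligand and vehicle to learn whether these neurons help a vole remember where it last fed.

Consider how a correct choice arises. The animal can remember a place among landmarks, a heading, a body turn, or the physical arm. In rats, lifting between runs already makes body turns a poor guide. On a stationary maze, the other three all indicate the same answer. If partial inhibition weakens one, the others can sustain the score.

A more sensitive test must therefore withdraw a backup. Wiping reduces an arm's smell but leaves its appearance and texture. Moving the arms makes all three unreliable together. Turning a T would also move the start, so a symmetrical cross is needed. Constant half turns would teach the animal to re-enter the same physical arm, so the angle must vary. The procedure follows.

1. Among prominent landmarks, train for about twelve standard sessions of eight trials, then at least four drug-free rotation sessions.
2. On rotated trials, block north, start from south, and force a rewarded visit east or west.
3. Remove the vole and rotate 90° or 180°, clockwise or counterclockwise. Balance angle, direction, and sample side, with at most two identical values consecutively.
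4. Block the arm now north, open both goals, and bait only the room location opposite the sample.
5. Release from south after about 10 seconds and score by room location. Match delay and handling on standard trials.
6. Test both groups on both tasks under ligand and vehicle, counterbalancing drug and task order. Check for similar baseline accuracy and running times.
7. Test virus by drug within each task, and virus by drug by task before claiming a rotation-specific deficit. Use Bayes factors to separate sparing from uncertainty.

The evidence is narrow and comes from rats, so verify that control voles remain well above 50% with rotation. Rotation may also simply be harder, and it leaves heading available, so a deficit would not isolate landmark memory.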